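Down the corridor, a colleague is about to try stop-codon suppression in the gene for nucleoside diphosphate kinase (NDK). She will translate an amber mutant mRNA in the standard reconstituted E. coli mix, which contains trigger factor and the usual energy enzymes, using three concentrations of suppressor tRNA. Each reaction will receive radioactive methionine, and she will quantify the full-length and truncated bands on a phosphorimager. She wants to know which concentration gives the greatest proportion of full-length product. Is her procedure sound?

Review: Yes, it is. Making NDK in a reconstituted system calls for special preparation when the result depends on the activity of the newly made enzyme, as when it must supply CTP for RNA replication. In those experiments, leaving out purified NDK is not enough to ensure a low background, because trigger factor preparations can carry high NDK-like activity that survives stringent repurification.

Her measurement is radioactivity incorporated into a polypeptide. Only chains made during the incubation acquire the label, so enzyme that arrives with a component contributes to neither band. This holds whether the contaminant is host NDK or adenylate kinase. Nor does any step wait for her product to become active, since the mix already has its energy enzymes. For her purposes this is ordinary protein expression, which works without extra cleanup.

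She should use the standard mix as it stands, with trigger factor included. She can correct each band for its methionine content in the usual way and choose the tRNA concentration that gives the highest full-length fraction.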